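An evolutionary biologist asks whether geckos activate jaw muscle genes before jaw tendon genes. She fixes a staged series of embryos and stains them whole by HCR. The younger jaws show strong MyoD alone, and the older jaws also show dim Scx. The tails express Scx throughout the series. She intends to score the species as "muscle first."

**1. Why is that score premature?**

Intact, fixed facial mesenchyme can conceal weak early transcripts, creating a false sequence. Whether this happens in geckos needs checking directly.

**2. Would the tails, or a higher probe dose, confirm the negative jaws?**

No. Neither demonstrates that faint expression is detectable inside a jaw.

**3. What should decide the score?**

She should run HCR for both genes on serial sections of heads frozen unfixed, testing progressively younger embryos until jaw signal matches no-probe controls. A shared first stage leaves the order undetermined.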